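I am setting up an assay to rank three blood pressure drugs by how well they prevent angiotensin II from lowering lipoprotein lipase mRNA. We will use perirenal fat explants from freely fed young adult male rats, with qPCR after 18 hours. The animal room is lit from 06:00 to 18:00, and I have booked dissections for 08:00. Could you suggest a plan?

The fall in mRNA arises through a signal relayed by phospholipase C β4, whose abundance in fat varies over the day. Even fed rats can yield unresponsive tissue at lights-on, leaving your drugs nothing to block. Your slot is untested and close to that time.

Rebook for 12:00, six hours after lights-on, and provide chow until euthanasia. Divide each rat's fat among vehicle, 1 µM angiotensin II, and each drug with and without hormone. Evidence for this window is limited, so first compare suppression in fat taken at 06:00 and noon.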